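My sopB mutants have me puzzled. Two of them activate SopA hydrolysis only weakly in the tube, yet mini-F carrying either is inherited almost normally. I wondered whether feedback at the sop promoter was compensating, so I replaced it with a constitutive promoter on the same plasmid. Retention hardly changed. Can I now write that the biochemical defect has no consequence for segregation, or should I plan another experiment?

Both sets of counts arose with Sop proteins produced next to sopC, which can hide defects whichever promoter drives them. Your next experiment should separate the two. Leave sopC on a mini-F stripped of sopAB and killing functions, and provide each operon from a pSC101 vector. Include an empty vector, and tune expression until wild type holds the mini-F reliably. Selecting for pSC101 alone, score the retaining fraction F early and repeatedly. Over n generations, loss is 1 − (Fₙ/F₀)^(1/n). Publish mutant-to-wild-type ratios beside your existing ones, labelled as a sensitized ranking.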